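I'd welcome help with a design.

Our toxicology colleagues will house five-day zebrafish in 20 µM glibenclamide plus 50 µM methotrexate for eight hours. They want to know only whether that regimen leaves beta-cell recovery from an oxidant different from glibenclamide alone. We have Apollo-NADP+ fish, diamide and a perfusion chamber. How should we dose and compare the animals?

This resembles experiments in which a drug's second action gets charged to its first, distorting the share assigned to a pathway. Continuous methotrexate does conceal the folate-dependent plateau deficit seen with final-hour dosing, possibly because it also prevents NAD kinase from expanding the NADP+ pool.

That may well happen in your fish, but it misleads only someone asking which pathway supplies NADPH. Your colleagues want the regimen's net effect, and every action of methotrexate belongs in that answer.

Add both drugs together for the full eight hours, with glibenclamide plus vehicle as the control and 10 to 15 fish per group. Record five minutes of baseline, five in 10 mM diamide and ten of washout. Compare plateau and half-time, and report them as the outcome of that exposure.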